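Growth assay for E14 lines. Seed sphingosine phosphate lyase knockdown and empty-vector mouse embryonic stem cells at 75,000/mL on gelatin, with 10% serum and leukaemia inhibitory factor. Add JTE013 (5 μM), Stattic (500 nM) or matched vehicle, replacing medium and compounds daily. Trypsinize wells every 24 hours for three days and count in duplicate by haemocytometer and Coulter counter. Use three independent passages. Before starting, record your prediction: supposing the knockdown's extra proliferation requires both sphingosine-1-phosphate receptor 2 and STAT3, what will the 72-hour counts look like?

The final count reflects the cells that attach and divide, less those that die, leave with the daily medium change or remain on the gelatin. Toxicity could therefore mimic slower proliferation, since dead cells are discarded before counting. To erase the knockdown's advantage, however, it would have to kill that line preferentially, because equal fractional losses preserve the ratio. These doses are moderate, and treated vector cells would reveal general toxicity or any weakening of LIF-supported self-renewal by Stattic.

Surviving cells could approach confluence by day three, narrowing the gap, but the earlier counts would expose that plateau. At harvest, undissociated clumps would register as single Coulter events, although enough clumping to hide the advantage would be obvious in the haemocytometer.

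At 72 hours, vehicle-treated knockdown cells should give the highest count. Either JTE013 or Stattic alone should bring the knockdown down to, or close to, vector cells given the same compound, since both targets are required. Vector counts should fall less, if at all, with a modest decline most plausible under Stattic. The knockdown-to-vector ratio should thus exceed one in vehicle and approach one with either inhibitor.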